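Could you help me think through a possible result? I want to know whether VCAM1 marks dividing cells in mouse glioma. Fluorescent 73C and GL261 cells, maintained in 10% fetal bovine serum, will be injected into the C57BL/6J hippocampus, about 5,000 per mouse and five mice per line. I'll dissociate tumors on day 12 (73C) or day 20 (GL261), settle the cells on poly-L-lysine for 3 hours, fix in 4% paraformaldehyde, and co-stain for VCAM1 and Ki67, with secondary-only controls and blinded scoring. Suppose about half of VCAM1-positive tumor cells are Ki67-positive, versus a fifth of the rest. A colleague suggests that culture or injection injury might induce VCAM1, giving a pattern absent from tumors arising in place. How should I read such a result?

Let's start with what the injection could do. Needle injury releases cytokines that can induce VCAM1, but that response is local and peaks within days. By day 12 or 20, our 5,000 cells have divided many times, and most descendants sit in tumor-built surroundings. To explain half versus a fifth, the injury would have to persist and act preferentially on cycling cells, which seems unlikely.

Culture could leave a longer mark, because serum selects for lasting traits. But raising VCAM1 throughout a line wouldn't by itself tie it to Ki67 within a tumor. That history limits how far we can generalize, without making the association false.

Could our three hours on poly-L-lysine create the pattern? We would need many cells to switch status, and that is short for a quiescent cell to acquire Ki67. The fluorescent label also lets us exclude VCAM1-positive host cells.

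So, if the pattern holds across mice in both lines, we should read it as real: VCAM1-positive tumor cells are about 2.5 times as likely to be cycling. VCAM1 enriches for dividing cells, although half the positive cells lack Ki67 and some negative cells divide. Extending this to tumors arising in place would take staining in such a model, but our conclusion for these grafts stands.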